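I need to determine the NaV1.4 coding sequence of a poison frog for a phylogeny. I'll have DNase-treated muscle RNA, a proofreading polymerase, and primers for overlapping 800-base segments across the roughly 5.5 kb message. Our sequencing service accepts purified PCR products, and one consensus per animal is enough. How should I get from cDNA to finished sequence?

Genomic contamination is the familiar worry, but the RNA will be DNase-treated.

This is a gene that can rearrange when cloned, even after codon optimization, so that stable plasmids may take resynthesis with maximally different codons. But that instability arises during propagation in E. coli, probably as cells with deletions overtake the others.

Nothing in my job has to enter a bacterium. The service reads PCR products, and I don't need separate alleles, so there is no cloning step. I'll amplify the overlapping segments, check for single bands, purify them, sequence both strands directly, and assemble the consensus as I would for any gene.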